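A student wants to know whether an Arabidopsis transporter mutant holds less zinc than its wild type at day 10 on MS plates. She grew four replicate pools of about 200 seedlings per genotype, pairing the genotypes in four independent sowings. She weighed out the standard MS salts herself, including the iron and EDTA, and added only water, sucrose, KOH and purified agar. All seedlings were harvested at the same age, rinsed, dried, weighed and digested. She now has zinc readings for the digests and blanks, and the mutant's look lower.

**1. When can the medium mislead in a comparison like this, and does that apply here?**

The trouble arises when a commercial MS premix contains citrate, a chelator that is not in the standard formula. A concentration such as 50 µM can lower seedling iron and open a zinc gap between genotypes that would otherwise look alike. Sharing plates does not cancel this, because genotypes can respond differently. The remedy in that case is to build the baseline from individual salts and treat citrate as a separate variable.

This student weighed out the salts herself, and none of her additives supplies citrate. Her plates already are that baseline, so she can analyse the data as usual without growing anything again.

**2. How should she compare the genotypes?**

She should first subtract the blank from each reading and correct for any dilution. Multiplying the result in µg per litre by the digest volume in litres, then dividing by dry mass in grams, gives µg of zinc per gram.

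Next, she should divide the mutant value by the wild-type value within each sowing. This gives four independent ratios, since the seedlings within a pool are not separate replicates.

Finally, she should take the natural logarithms of the ratios and calculate their mean and standard deviation, s. With four pairs, the 95% confidence interval is the mean ± 3.18 × s/√4. Exponentiating the mean and both limits returns them to the ratio scale.

**3. What can she conclude and report?**

If the whole interval lies below 1, she has evidence that the mutant has a lower zinc concentration at day 10 on standard MS. If it includes 1, she has not established a difference. She should report the ratio, interval, replication and harvest age, and state that the medium was lab-made without citrate. Her conclusion applies to that age and medium, since older or soil-grown plants may behave differently.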